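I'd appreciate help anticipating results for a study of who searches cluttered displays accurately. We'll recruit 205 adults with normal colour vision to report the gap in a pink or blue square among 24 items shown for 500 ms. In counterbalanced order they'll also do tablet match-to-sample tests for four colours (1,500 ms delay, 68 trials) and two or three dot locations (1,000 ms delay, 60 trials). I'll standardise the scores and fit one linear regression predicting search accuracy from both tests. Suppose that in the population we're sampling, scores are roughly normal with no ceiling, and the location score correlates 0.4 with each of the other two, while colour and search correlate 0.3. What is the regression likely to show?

A participant briefly holds colours or locations in mind during the tablet tests, and must select a target within half a second during search. Attention may flag as the session continues, but counterbalancing spreads that across tasks, and ordinary measurement noise is already reflected in the stated score correlations.

Because both memory tests draw on shared abilities, their overlap could make the regression weights unstable. That becomes serious at correlations of roughly 0.8 or above. At 0.4, the variance inflation factor is 1/(1 − 0.16), or 1.19, which widens standard errors by only 9% and does not bias the weights.

The expected standardised weight is therefore (0.4 − 0.4 × 0.3)/0.84, or 0.33, for location, and (0.3 − 0.4 × 0.4)/0.84, or 0.17, for colour. Together they should explain about 18% of the variance in search accuracy. With 205 adults, each standard error will be roughly 0.07. Location will almost certainly be a significant positive predictor, while colour should make a smaller positive contribution that reaches the 5% significance threshold in roughly two samples out of three. A nonsignificant colour weight would thus be unsurprising and would not show that only spatial memory matters.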